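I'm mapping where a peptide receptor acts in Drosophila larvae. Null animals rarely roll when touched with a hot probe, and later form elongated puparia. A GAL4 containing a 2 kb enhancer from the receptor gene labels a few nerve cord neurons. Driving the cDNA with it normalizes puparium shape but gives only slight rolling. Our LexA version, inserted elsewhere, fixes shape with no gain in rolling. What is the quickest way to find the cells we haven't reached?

Most people would add a broader driver to the existing rescue stock. That could fail even with every relevant neuron covered, because the 2 kb fragment may itself inhibit rolling. A gene's own enhancer can disrupt one trait and conceal its rescue while another recovers completely. Your LexA line contains the same DNA, so it offers no independent check on that possibility. I would work in this order.

1. Start with the decisive control. Probe larvae with normal receptor function that carry only the GAL4 or only the LexA, at the copy number used in your rescues. Include driverless larvae of matching background, and record rolling and puparium shape as separate outcomes.

2. If both lines roll poorly, suspect the 2 kb sequence. Test another enhancer in the same backbone and docking site to help separate it from vector effects.

3. Reassess your rescued nulls against those carriers and against wild type. You cannot expect normal rolling from a rescue whose driver prevents it in healthy larvae.

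4. Choose a sparse line from an unrelated locus that labels your nerve cord neurons. Demonstrate the overlap by intersectional labeling or a knock-in reporter, and check that the line alone affects neither trait.

5. Cross it to the same cDNA effector for rescue, and to your receptor RNAi for knockdown, with the 2 kb constructs excluded. Normal rolling after rescue and impaired rolling after knockdown support action within this line's pattern. Identify all its receptor-positive cells before assigning the function to your original neurons.

6. If the fragment interferes, set aside rolling results from split-GAL4 or GAL80 combinations containing it. They can still serve for imaging and puparium shape.

Nobody knows how often this happens, and competition for transcription factors is only an untested explanation. If your carriers roll normally, go ahead with broader coverage, and also consider expression timing, dose, isoform, and background.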